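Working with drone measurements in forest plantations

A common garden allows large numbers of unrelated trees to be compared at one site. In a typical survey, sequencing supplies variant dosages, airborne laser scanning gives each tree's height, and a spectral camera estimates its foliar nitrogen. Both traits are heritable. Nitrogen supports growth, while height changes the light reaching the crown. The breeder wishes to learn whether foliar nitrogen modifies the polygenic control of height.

Build the interaction term from genetically predicted nitrogen. If height actually modifies genetic effects on nitrogen, the camera reading already contains a genotype-by-height component. Its product with an interaction score then predicts height spuriously. Robust standard errors cannot remove this bias, and a second plantation can reproduce it. A nitrogen polygenic score lacks the offending component.

1. Standardize height, H, and nitrogen, N, and reserve 20% of the trees.
2. In the rest, fit H ~ aG + N + b(G×N) and N ~ dG for every dosage G, including covariates.
3. In the reserved trees, form standardized scores S_add, S_int and S_N from weights a, b and d, respectively. Proceed only if S_N predicts nitrogen adequately.
4. Fit **H ~ S_add + N + S_int + S_int×S_N + covariates**, retaining measured nitrogen, and test the product.
5. Exchange the traits, rerun both scans and the final model, and correct for multiple testing.

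One significant direction is informative only if the opposite test was reasonably powered, while two may indicate mutual modification. Neither result identifies a causal effect. The substitution sacrifices power and rests largely on simulation evidence, so check it by simulating absent and one-way interactions with the plantation's genotypes.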